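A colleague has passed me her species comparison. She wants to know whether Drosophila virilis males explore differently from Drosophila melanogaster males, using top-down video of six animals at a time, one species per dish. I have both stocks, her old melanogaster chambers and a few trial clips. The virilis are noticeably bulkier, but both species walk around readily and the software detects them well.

Most people would put both species in the same shallow chamber and call that controlled. Yet a ceiling can change walking well before it prevents it, and the bulkier animal may be affected more. Three millimetres is a reasonable starting height for melanogaster, but I have no assurance that it suits virilis.

I'll therefore pilot both species at 3 mm and, say, 4 mm, with independent groups, watching for parallax in the taller chamber. Each video gives one average per metric. That should tolerate identity swaps, which I'll verify by correcting several clips.

For each species and metric, I'll calculate d = (mean at lower height − mean at greater height) / the larger of the two standard deviations. Then I'll regress virilis d on melanogaster d across metrics, keeping locomotor and social measures apart. A slope far from one suggests unequal sensitivity. I must read the d values too, because both species could be affected: magnitudes around 0.2 are small and around 0.8 are large. Straightness and central movement deserve particular attention, so I'll split centre from edge. If the species gap depends on height, I can't attribute it simply to exploration.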